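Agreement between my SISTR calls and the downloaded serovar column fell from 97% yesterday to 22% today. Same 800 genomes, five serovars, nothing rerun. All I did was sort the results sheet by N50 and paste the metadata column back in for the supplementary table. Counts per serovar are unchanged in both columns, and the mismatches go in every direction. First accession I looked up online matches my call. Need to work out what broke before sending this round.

You almost certainly pasted the metadata in its original order beside results that are now sorted by N50. That preserves the counts in both columns while scrambling the pairings, and 22% is about what chance gives for five similarly common serovars. The accession you checked fits too, suggesting that your calls are still attached to the right genomes.

Rebuild the table from the original SISTR output and the original metadata download, joining on accession. In Excel, with accessions in column A of both sheets and the downloaded serovar in column B of a sheet called Metadata, use =XLOOKUP(A2,Metadata!A:A,Metadata!B:B,"MISSING"). SISTR usually takes its genome names from the filenames, so you may need to strip suffixes first. Check that you have 800 unique accessions and no missing matches. Agreement should return to 97%, or about 24 mismatches, which confirms the diagnosis without rerunning anything.

Use the original files because the sort could also have moved only some columns, and one correct accession doesn't exclude that. Bring N50 and anything else you pasted across by accession as well. If agreement still falls short, compare a few mismatched rows with yesterday's copy in the version history, checking that you used the same SISTR column and the same cleanup of serovar names.

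Once the join is right, convert the formulas to values and sort the whole table however you like. Regenerate anything made from today's sheet, flag the remaining disagreements in their own column, and it is ready to send.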